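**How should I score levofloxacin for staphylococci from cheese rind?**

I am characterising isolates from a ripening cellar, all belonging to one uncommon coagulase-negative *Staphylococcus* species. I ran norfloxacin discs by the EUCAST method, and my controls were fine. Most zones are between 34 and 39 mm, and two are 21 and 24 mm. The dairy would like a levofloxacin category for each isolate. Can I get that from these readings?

**Best answer**

Most people would apply the 17 mm staphylococcal cutoff and label everything "susceptible, increased exposure". I would hold back your two smallest readings, because they sit at least 10 mm below their relatives.

When a species naturally gives wide zones, resistance can shrink them considerably without reaching a cutoff shared across the genus. This happens in *S. pettenkoferi*, where about 36 mm is ordinary and levofloxacin-resistant isolates can still give 22–25 mm. Whether your species behaves similarly is an open question, and good controls cannot answer it.

Measure levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution for both outliers and several isolates from the main group. Under EUCAST version 15, anything above 1 mg/L is resistant. If an MIC contradicts the disc, check it with a gradient strip, and let confirmed resistance decide the category.

Then plot zone against MIC for this species alone. The lower edge of the main cluster gives you a provisional point below which to request MICs in future. Until testing is done, tell the dairy those two are undetermined.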